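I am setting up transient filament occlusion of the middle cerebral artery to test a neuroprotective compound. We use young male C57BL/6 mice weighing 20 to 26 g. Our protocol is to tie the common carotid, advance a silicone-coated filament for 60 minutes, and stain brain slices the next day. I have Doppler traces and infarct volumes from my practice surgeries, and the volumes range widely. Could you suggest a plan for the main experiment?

Leave the common carotid open throughout occlusion. In about half of C57BL/6 mice, the posterior cerebral artery lacks its basilar connection and depends on carotid flow. Even a temporary tie can add hippocampal and thalamic infarcts, roughly doubling the lesion.

Two other changes must accompany this. Use a short coating, because a long one can block the posterior artery's origin. Also tie the pterygopalatine artery, whose collateral flow otherwise leaves ischemia shallow and variable.

1. Loop a suture around the hyoid tip at the stylohyoid attachment and retract gently rostrally.
2. Ligate and divide the occipital artery. Retract the posterior digastric belly laterally to expose the pterygopalatine artery, sparing nearby nerves.
3. Ligate the external carotid twice distally and cut between the ties.
4. Put a releasable tie on the pterygopalatine artery.
5. Tension sutures on the external carotid stump to control bleeding, and insert a 0.23 mm filament with a 1.5 mm coating.
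6. Advance until Doppler flow falls sharply, then secure the filament at the stump. Leave the common and internal carotids free of ties and clips.
7. After 60 minutes, withdraw the filament, close the stump, and release the pterygopalatine tie.

Flow should fall by over 80%. If it does not, check filament position and the tie. Your probe cannot exclude posterior ischemia, so inspect posterior slices at 24 hours. Damage there calls for checking coating length and carotid patency.

Calculate edema-corrected infarct percentage as 100 × (contralateral hemisphere volume − surviving ipsilateral volume) / contralateral hemisphere volume. Expect roughly a quarter of the hemisphere.

The supporting evidence is limited and other laboratories' results are mixed, so confirm the lesion pattern in a pilot and use its spread to set group sizes. Revalidate for females or other strains, sizes, or durations.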